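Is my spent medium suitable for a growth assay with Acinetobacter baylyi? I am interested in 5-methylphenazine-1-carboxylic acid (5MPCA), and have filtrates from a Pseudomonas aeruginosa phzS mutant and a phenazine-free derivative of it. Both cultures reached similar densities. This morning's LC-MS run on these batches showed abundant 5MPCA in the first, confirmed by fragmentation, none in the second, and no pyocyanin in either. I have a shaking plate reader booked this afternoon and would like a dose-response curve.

Yes, go ahead with the filtrates you have.

People get into trouble when they assume from the genotype that a phzS mutant must release 5MPCA. Its overnight supernatant can hold next to none, which makes a negative assay meaningless. Findings are mixed across labs, so check each new batch. When the compound is missing, the remedy is E. coli expressing phzA-G, phzM and phzS with a late frameshift, cultured at 30 °C with plasmid selection, and 5 mM dithiothreitol in the filtrate to raise activity.

You measured abundant 5MPCA today in the very material you will test, so you have no reason to change producers. Run a normal spent-medium assay.

1. Use the analyzed batches this afternoon, since 5MPCA changes on standing. Plate a little of each to confirm that filtration removed the producer.
2. Make a twofold series of each in fresh broth, beginning with undiluted filtrate. Activity may require half strength or more.
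3. Add a small, equal inoculum of A. baylyi to replicate wells. Include fresh broth as a growth control.
4. Leave uninoculated wells at every dilution, because pigment can contribute to the optical density.
5. Record growth with continuous shaking and modest well volumes. The activity depends on oxygen.
6. Subtract the blanks, then divide growth in the test filtrate by growth in the same dilution of phenazine-free filtrate. This accounts for depleted nutrients and shared Pseudomonas products. If the control itself prevents growth, that dilution tells you nothing about phenazines.
7. Plot the ratio against filtrate fraction, and repeat later with independently grown and analyzed batches.

Describe the result as the effect of 5MPCA-containing filtrate. The compound spontaneously forms red derivatives, and its precursor may also be present, so this curve cannot assign the effect to a single molecule.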